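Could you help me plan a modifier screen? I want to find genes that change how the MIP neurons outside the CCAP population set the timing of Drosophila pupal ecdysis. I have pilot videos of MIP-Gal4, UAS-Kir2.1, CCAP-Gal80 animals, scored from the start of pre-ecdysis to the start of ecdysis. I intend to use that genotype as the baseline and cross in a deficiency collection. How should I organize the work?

Rebuild the baseline with Pburs-Gal80 or Burs-Gal80 before you screen. Despite its name, CCAP-Gal80 leaves MIP-Gal4 partly active in the CCAP neurons of abdominal neuromeres 1–4, which are needed to start ecdysis. Those cells also make bursicon, and either bursicon line suppresses the driver there. With your present stock, a hit might merely alter their partial silencing.

1. Start with Pburs-Gal80, which has the narrower pattern.
2. Combine it with MIP-Gal4 and UAS-mCD8-GFP, and stain for GFP and CCAP. Require CCAP-positive, GFP-negative cells in neuromeres 1–4, with GFP retained in your targets. Do this at pupal ecdysis, since the preference rests on qualitative larval staining.
3. Expect the CCAP/MIP cells in neuromeres 8–9 to stay silenced, because they lack bursicon. Adding CCAP-Gal80 may protect them, but that pairing is untested and needs its own staining.
4. Time the switch with each Gal80, without Gal80, and in parental controls. Leakage should favor delay, though that bias is unmeasured.

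Then cross the deficiencies into the validated stock and score each against its control siblings.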